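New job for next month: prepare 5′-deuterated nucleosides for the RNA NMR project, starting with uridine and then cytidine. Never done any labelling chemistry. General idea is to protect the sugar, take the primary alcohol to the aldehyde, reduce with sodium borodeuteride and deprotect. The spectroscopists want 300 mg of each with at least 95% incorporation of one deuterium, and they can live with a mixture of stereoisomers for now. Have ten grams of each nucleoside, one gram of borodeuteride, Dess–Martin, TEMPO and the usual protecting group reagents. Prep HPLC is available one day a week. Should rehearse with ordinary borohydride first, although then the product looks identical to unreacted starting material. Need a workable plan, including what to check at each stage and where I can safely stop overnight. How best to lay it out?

I'd use the 2′,3′-acetonides and take uridine all the way through first. Your main risk is unoxidised alcohol, which dilutes the label and cannot be separated afterwards. With 98% D reagent, you can afford only about 2% of it.

- Protect 5 g of uridine in acetone with dimethoxypropane and catalytic tosic acid, then neutralise and purify. Cytidine needs over an equivalent of acid, plus N4-benzoylation. Check both by NMR; they keep for months.
- Oxidise 1.5 g with Dess–Martin (1.5 equivalents) in dichloromethane for about two hours, starting at 0 °C. Avoid TEMPO, which readily gives the acid. The aldehyde hydrates and is water-soluble, so keep thiosulfate and bicarbonate washes small and back-extract thoroughly. Confirm by NMR that the alcohol has gone, rather than trusting TLC.
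- Reduce the same day with borodeuteride (1 molar equivalent, about 220 mg) in ethanol at 0 °C for 15 to 30 minutes. Ordinary solvent is fine. Quench with acetone, neutralise, evaporate from methanol to remove boron, and column. Keep the cytidine reduction brief, since its acylated base can be reduced too. You can stop here indefinitely.
- Check incorporation before deprotecting. The 5′ signals together should integrate to one proton, and MS against unlabelled material, corrected for natural isotopes, gives the more reliable figure.
- Remove the benzoyl with methanolic ammonia overnight, and the acetonide with 50% aqueous TFA for about an hour. Evaporate, freeze, and save both for HPLC day, using C18 with nearly pure water. Cytidine will need ion exchange to remove trifluoroacetate.

Even 35% from the acetonide gives you over 300 mg. Rehearse on 200 mg with borohydride for handling and recovery, then on 50 mg with borodeuteride. That costs under 10 mg and exposes any carried-over alcohol. Store the bottle in a desiccator.

If incorporation falls short, fix the oxidation and repeat the cycle on that material, provided some dideuteration is acceptable. If cytidine misbehaves, convert acetylated labelled uridine through its 4-triazolide with ammonia.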